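A hasty reader of fecal NMR spectra takes a larger integral to mean more metabolite. The difference may instead lie in a broad swell beneath the peak, probably from macromolecules that survived extraction. Reducing any spectrum to one number conceals how much came from underneath.

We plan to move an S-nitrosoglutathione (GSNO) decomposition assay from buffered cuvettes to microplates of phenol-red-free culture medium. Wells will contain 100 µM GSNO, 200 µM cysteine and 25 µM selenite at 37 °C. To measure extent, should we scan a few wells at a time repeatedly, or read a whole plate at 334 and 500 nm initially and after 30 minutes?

The second option trusts one number from a changing mixture, so any new background will pass for analyte.

- The metabolite peak corresponds to GSNO's 334 nm band.
- The swell corresponds to absorbing selenite–thiol products.
- The inflated integral corresponds to GSNO apparently left undecomposed.

This background develops over time, so early readings help. In buffer with cysteine and about 10 µM selenite or more, GSNO can disappear within some five minutes before absorbance rebounds, mimicking half completion despite A500 subtraction. In medium, that remains a suspicion to test.

Choose repeated scans, every 30 seconds for 30 minutes, and include GSNO-free wells to expose product absorbance. If A334 − A500 falls and rises, calculate a lower bound on extent from its minimum, and check whether the GSNO band has gone.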